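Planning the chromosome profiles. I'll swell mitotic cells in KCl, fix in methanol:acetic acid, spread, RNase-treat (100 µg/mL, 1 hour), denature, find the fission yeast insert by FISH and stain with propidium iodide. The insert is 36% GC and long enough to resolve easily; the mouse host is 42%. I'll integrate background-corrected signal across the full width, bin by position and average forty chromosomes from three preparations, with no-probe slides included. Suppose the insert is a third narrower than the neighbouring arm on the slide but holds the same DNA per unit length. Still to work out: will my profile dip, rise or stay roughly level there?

Let's draw two slices of equal length, one through the insert and one through the neighbouring arm, and put the same amount of DNA in each. The insert slice is two thirds as wide, so its DNA per unit area is one and a half times as high. When we sum across the full width, two thirds times one and a half gives us one. Mean or peak brightness would rise, but we are measuring the total. Optical blur only redistributes that light, provided our window includes the faint edges.

Now we ask whether equal DNA gives equal light. Base composition would matter with an AT-selective dye such as DAPI, but propidium intercalates with little sequence preference. Going from 42% to 36% GC should have a minor effect, far short of a convincing dip or peak.

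Could tighter packing exclude dye, or change how much duplex survives denaturation? Propidium does respond to accessibility and strand state. However, methanol:acetic acid has extracted much of the protein that restricts binding, both regions are denatured side by side, and the spread is far too thin to absorb much of its own fluorescence. To mimic a loss proportional to the narrowing, staining per base would have to fall by a third, and this modest crowding gives us little reason to expect that.

Finally, the FISH label sits only on the insert, so leakage into the propidium channel could create a bump. With a spectrally separate label that should be small, as should the DNA added by the probe. Our no-probe slides provide a check wherever we can recognise the insert by its narrowing.

We should therefore expect the profile to stay roughly level through the insert. It will look narrower and somewhat brighter per pixel, but its integrated signal per unit length should match the neighbouring arm.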